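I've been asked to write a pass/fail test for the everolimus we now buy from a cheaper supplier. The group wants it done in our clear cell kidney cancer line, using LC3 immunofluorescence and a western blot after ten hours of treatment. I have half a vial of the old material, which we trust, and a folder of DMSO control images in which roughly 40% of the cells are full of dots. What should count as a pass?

Most people would start with "more LC3 than DMSO", and I nearly did. But those controls suggest that autophagy is already running fast. LC3-II sits at roughly its formation rate divided by its clearance rate constant, so if the drug boosts clearance more, a good batch will give fewer dots within hours. I'd be rejecting it for working.

I can't assume a fall either, since that evidence comes from high-dose temsirolimus in one line. The old vial has to tell me the direction before I write any limits. I'll run it three separate times at our dose and time, holding medium and density constant, with DMSO, drug, chloroquine and drug plus chloroquine. The treated-to-vehicle ratios will give me my range.

If it lowers LC3, I need chloroquine to prevent that, because reduced formation or cell loss could also weaken the signal. I'll watch viability too. The new material then passes if puncta and LC3-II drop into range, chloroquine stops the drop, and phospho-S6 disappears without chloroquine. Flat or higher LC3 would mean quarantine and a retest.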